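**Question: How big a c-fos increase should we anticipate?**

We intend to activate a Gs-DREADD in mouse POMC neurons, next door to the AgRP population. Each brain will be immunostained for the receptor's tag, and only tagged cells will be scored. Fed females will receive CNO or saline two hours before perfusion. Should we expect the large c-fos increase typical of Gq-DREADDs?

**Best answer**

Patchy expression is the usual worry, but scoring only tagged cells covers that.

My concern is that your signal needs a gene switched on after the receptor has acted. Assays with a second hurdle lose whatever clears only the first. A weak phosphate transporter can fail to rescue yeast growth, probably because it cannot meet the entire demand. Your hurdle is c-fos production, so a Gq-sized expectation could make a functioning receptor look useless.

In AgRP neurons, Gs activation can increase phosphorylated CREB (pCREB) and feeding, the latter for days, with no detectable c-fos rise. Gq raises c-fos but not detectably pCREB. Nobody knows why, and Gs does induce c-fos in some other cells, so I can't promise either outcome for POMC neurons. Pilot both markers against saline and reporter-only CNO controls. If only pCREB rises, validate with it and calculate group sizes from its difference.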